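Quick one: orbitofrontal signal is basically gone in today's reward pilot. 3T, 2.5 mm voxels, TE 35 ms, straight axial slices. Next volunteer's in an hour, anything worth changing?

Yes, shorten the TE and tilt the slices. This is most likely susceptibility dropout from the air in the sinuses, and 35 ms with straight axials makes it worse. In order of priority, I'd do the following:

- Drop TE to about 25 ms. You lose a little BOLD sensitivity elsewhere but keep much more orbitofrontal signal. If it won't go that low, use in-plane acceleration of 2 or 7/8 partial Fourier.
- Tilt the slices about 30 degrees from the AC-PC line, with the front edge raised. Check that you still cover the ventral striatum, amygdala and midbrain.
- Thin the slices to 2 mm to reduce dephasing through the slice. You'll need about a quarter more slices for the same coverage, so check the TR, though the shorter TE buys back some time.
- Reshim after setting the angle, with the shim box fitted to the brain and excluding as much sinus as possible.

Before the task, spend five minutes on short EPI runs of about ten volumes each: today's protocol, the new one, and the new one with phase encoding reversed. Compare medial and lateral orbitofrontal cortex against the anatomical and keep whichever best covers your target, since the best tilt and direction vary by subregion. If the hole barely changes, try the opposite tilt and check the shim, and ask about retainers or other dental metal.

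Also collect a field map or a pair of spin-echo scans with opposite phase encoding. That lets you correct distortion afterwards, although it won't restore lost signal.

Expect some remaining loss just above the sinuses. If that is the area you need, ask your physicist about z-shimming or multi-echo EPI for later pilots, but I wouldn't set up either in an hour. Save today's changes as a separate protocol, and fix the settings before the main study.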